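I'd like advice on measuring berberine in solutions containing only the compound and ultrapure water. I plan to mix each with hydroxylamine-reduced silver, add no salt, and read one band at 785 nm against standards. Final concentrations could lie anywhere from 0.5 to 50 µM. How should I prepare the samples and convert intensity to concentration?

Competing adsorbates are the customary worry, but your solutions contain none.

Notice instead that the quantity you're measuring also drives a formation step, and useful yield often falls under strong drive. Adult lung organoids given the most forceful differentiation recipe can become unhealthy and hard to recover alive, for reasons unknown.

Your analyte makes the enhancing aggregates, so a concentrated sample could read as a dilute one. The signal rises from nothing at 0.1 µM to a sharp peak near 1 µM, then sinks to a plateau several times lower at 10–100 µM.

Run closely spaced standards across the peak, locating it by signal and by the strongest extinction band near 700 nm. Coverage calculations and mere aggregation won't do. Measure each unknown in serial twofold dilutions, using fresh colloid and equal mixing times. Quantify only on the rising side below the peak, where further dilution lowers the signal.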